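Can a treatment succeed so forcefully that little is left to collect? Adult lung organoids given a differentiation drug without growth signals display strong markers of the desired cell type. Yet, for reasons unknown, they can become unhealthy and difficult to separate into live cells. Retaining the growth signals helps.

Likewise, expanding a row of gene copies in yeast by nicking both ends can work better when one nick is weaker. Simultaneous breaks may obstruct repair, though that is unproven. What these cases share is a yield that turns downward under the strongest treatment.

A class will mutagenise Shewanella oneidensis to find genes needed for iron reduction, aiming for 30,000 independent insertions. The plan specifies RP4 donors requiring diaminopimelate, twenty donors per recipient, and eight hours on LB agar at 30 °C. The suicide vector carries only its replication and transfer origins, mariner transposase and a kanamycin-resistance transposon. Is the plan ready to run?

One input has been set very high, with no gentler setting for comparison. Such choices can carry a process beyond its peak, where damage outweighs added activity. The donors correspond to the doubled strong nicks, and the recipients, like the organoid cells, must survive to be useful. The class could collect too few mutants and miss relevant genes.

Run a pilot first. This vector provides no entry exclusion, and in E. coli that omission allows surplus donors to kill recipients through repeated mating. Expressing RP4 trbK from the incoming DNA protects them and recovers more mutants. Neither effect should be assumed in Shewanella, and protection at 20:1 is untested.

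Build a version with trbK inside the transposon, using a promoter and ribosome-binding site suited to Shewanella. Compare it with the original at 1:1, 10:1 and 20:1, in triplicate, holding recipients and time constant. Plate without diaminopimelate, check survival against donor-free cells, and adopt whichever condition gives the most mutants per mating.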